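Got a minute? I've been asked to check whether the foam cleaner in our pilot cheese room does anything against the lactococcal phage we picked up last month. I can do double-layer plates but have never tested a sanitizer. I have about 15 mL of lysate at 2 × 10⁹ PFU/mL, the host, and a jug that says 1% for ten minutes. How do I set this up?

Run a suspension test, mixing phage with cleaner and neutralizing at ten minutes before counting survivors. You have plenty of lysate.

1. Make fresh 1.25% cleaner in your plant water at cheese room temperature.
2. Validate the neutralizer first. Dey-Engley broth covers many actives, but check the label and confirm the mixture is near pH 7. Add one part 1% cleaner to 99 parts broth, then about 1,000 PFU/mL phage. After 30 minutes, lawns should be healthy and counts within twofold of a buffer control.
3. Mix 0.1 mL lysate, 0.1 mL water and 0.8 mL cleaner, giving 1%. For a soiled version, replace the water with 10% skim milk. Run both in triplicate, with controls using water instead of cleaner.
4. At ten minutes, transfer 0.1 mL into 9.9 mL neutralizer.
5. Plate 0.1 mL of this and its tenfold dilutions on M17 double layers with your host's usual sugar and 10 mM calcium chloride. Incubate overnight at 30 °C.
6. Subtract the treated log titer from the control's. Four logs is the usual benchmark, and you can measure about five. Report blank plates as below detection.

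If the label lists polymeric biguanide (PHMB), also sample at 2, 20 and 30 minutes. PHMB can clump intact phages, and each clump makes one plaque, so plaque loss may overstate kill even with a validated neutralizer. If titers repeatedly rise and fall across times or dilutions, suspect clumping and don't report a log reduction.

Many foam cleaners are only detergents, so a poor result may mean you need a separate sanitizer, such as peracetic acid. If it passes, repeat with phage dried on stainless steel, which is tougher.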